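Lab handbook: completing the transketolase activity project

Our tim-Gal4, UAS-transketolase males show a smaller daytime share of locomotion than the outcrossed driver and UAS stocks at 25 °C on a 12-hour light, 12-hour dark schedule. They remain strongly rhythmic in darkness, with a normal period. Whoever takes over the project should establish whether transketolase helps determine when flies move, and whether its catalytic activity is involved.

1. Cross tim-Gal4 to UAS-lacZ and UAS-luciferase as well as UAS-transketolase. This matters most, because unrelated proteins can shift day/night activity with this driver while period and rhythm strength stay intact. Parental stocks make no driven protein and cannot reveal the artifact, which could account for our entire effect.

2. Add a cross to a catalytic mutant. Match background, copy number and, where possible, vector and insertion site, so that the lines differ mainly in the protein made.

3. Outcross the driver and every UAS line to detect effects of the transgenes alone. You now have nine genotypes.

4. Record about 32 males per genotype for five days in light-dark and at least four in constant darkness. Run them together so that batch differences cannot mimic genotype effects.

5. Calculate (D − N)/(D + N) for each fly, using mean day activity D and mean night activity N. Treat each lighting condition separately, using subjective day and night in darkness. Inspect D and N too, since either can move the index.

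6. Compare driven lacZ and luciferase with their parental controls to measure the artifact's direction and size here. Existing evidence covers only males and this driver, and the cause is untested.

7. Test transketolase directly against both unrelated proteins by ANOVA with Tukey's test. Call its effect specific only if it differs consistently from both and from its parents. Check that differences among UAS-only lines do not explain the result.

8. Credit catalysis only if wild type also differs from the mutant at comparable protein levels. The mutant cannot replace lacZ and luciferase, because a shared phenotype might reflect residual activity, binding or expression burden.

9. Report no evidence of a specific effect if the unrelated proteins reproduce the shift. If they have not been run, state that specificity is unresolved, and run them before assigning transketolase a function.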